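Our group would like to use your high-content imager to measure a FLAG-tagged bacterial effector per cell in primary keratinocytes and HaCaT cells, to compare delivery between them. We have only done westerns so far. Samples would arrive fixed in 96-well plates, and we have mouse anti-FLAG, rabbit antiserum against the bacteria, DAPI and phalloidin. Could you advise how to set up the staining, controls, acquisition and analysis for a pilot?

I'd start with one plate carrying both cell types and measure FLAG per cell after masking out the bacteria, since effector inside them would otherwise count as delivered.

- Use black, optical-bottom plates at 60 to 70% confluence, avoiding edge wells. Infect both types in the same medium, because calcium changes keratinocyte differentiation.
- Include uninfected cells, an untagged strain, a tagged secretion-defective strain and three doses of your test strain, in triplicate for each cell type. Add single-stain and secondary-only wells.
- Fix in 4% formaldehyde for 15 minutes, permeabilize in 0.1% Triton for five and block in 3% BSA. Try anti-FLAG at 1:500 and 1:1,000, with cross-adsorbed secondaries. Put FLAG in far red, where autofluorescence is lowest, bacteria in green and phalloidin in orange.
- In parallel wells without anti-FLAG, stain with the antiserum in far red before permeabilizing, then in green afterward. Green-only bacteria are internal. Uptake can differ between cell types despite equal binding, and masking won't remove effector secreted from inside.
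- Acquire at 40x, confocal if available, aiming for 500 to 1,000 cells per well. Keep exposures identical and unsaturated.
- Segment with DAPI and phalloidin, exclude a slightly dilated bacterial mask and subtract each cell type's own control background. Report integrated FLAG, percentage positive, cell area and internal and external bacteria per cell. If FLAG follows the internal count, the difference may reflect uptake rather than surface injection.

The pilot succeeds if the test strain clearly exceeds the secretion-defective control. If diffuse effector is too faint, try tyramide amplification or 3xFLAG, with fractionated westerns as a fallback. For the full comparison, use at least three independent infections and several primary donors.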